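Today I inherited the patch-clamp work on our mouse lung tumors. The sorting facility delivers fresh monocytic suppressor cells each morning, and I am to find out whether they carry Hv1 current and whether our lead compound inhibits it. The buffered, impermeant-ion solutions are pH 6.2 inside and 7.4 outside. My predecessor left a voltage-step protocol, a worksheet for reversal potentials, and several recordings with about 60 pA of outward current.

I should drop reversal as an entry requirement. With tails this tiny, residual leak drags the estimate toward zero, and I would reject real proton currents. These cells also seem to dislike repeated long steps, although that is unquantified, so I'll watch my own seals.

From a −80 mV hold, I'll run two-second ramps from −60 to +150 mV every 15 seconds. Each sweep gets its own fit, I = aV + b, over the linear, subthreshold stretch from −60 to −30 mV. Subtracting it matters because a 2 GΩ seal passes about 70 pA at my readout voltage, +145 mV. I'll average three stable sweeps there.

A cell counts if leak and baseline hold steady, its signal clearly exceeds subtraction error, and the current shrinks at bath pH 6.4, 6.2 and 5.7 and then recovers. Back at 7.4, I'll measure plateau I(drug)/I(baseline) against time-matched vehicle. Slowly reversing ClGBI goes last, and 200 µM should remove about three quarters. Any apparent inhibition could still reflect slower or shifted gating.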